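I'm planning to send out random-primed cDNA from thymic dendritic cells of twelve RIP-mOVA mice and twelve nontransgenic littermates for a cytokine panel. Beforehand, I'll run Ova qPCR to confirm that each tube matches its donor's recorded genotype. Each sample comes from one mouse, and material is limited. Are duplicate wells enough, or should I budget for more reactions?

Ova qPCR on this cDNA adds together RNA from both strands, and a combined signal overstates any one of its parts. That matters when people ask which cells make ovalbumin. RIP-mOVA dendritic cells come up positive, unlike those of RIP-OVAhi, possibly because of antisense transcripts, so expression claims need checking by line and by strand.

For that to mislead you, though, your conclusion would have to depend on which strand was present. You are asking only whether the donor carried the transgene. Ovalbumin is a chicken gene, and a nontransgenic mouse has no template for either strand. Antisense identifies a carrier just as well as sense does.

Duplicates of your ordinary cDNA are enough. Include the usual reference gene, known positive and water wells, and repeat any sample whose wells disagree with each other or with the records.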